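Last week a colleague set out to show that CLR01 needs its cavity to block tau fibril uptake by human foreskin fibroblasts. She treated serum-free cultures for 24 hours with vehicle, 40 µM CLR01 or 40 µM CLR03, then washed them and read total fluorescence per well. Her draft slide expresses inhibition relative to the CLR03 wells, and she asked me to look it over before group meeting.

Her reference wells may contain damaged cells, which would understate the inhibition. Under these conditions, CLR03 can reduce MTT viability above 16.7 µM, whereas CLR01 is tolerated through 50 µM. That boundary is only loosely established, so she should titrate each compound with MTT and nuclear counts, accepting doses that retain at least 90% of vehicle values. She should then repeat the comparison at equal, tolerated doses, probably 5 and 15 µM. Unless CLR03 passes at 40 µM, her existing CLR01 wells should be compared with vehicle and cannot establish cavity dependence.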